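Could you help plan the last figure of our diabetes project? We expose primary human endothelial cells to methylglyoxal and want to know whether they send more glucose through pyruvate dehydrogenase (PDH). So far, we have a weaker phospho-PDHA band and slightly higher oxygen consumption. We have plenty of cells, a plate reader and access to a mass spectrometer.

Plan for a probable decrease. Methylglyoxal raises oxidants, and reversible oxidation of three cysteines in PDH's DLAT subunit can outweigh the loss of inhibitory phosphate. Glutamine can meanwhile push oxygen consumption up, so neither observation establishes activation.

1. Make enzyme activity your main panel. Prepare mitochondria from treated and vehicle cultures with phosphatase inhibitors, and divide the PDH rate by protein content. Leave out reducing agents, which could erase the effect.

2. Feed parallel cultures carbon-13 glucose for five to ten minutes. Divide labeled citrate by labeled pyruvate. A lower ratio supports reduced flux through PDH.

3. Try restoring activity with Trolox. Recovery points toward oxidation, but blot alongside, because Trolox can also lower phosphorylation.

4. Record oxygen consumption in the presence and absence of a glutaminase inhibitor to see whether the increase depends on glutamine.

Reports from other groups are mixed, and the strongest mechanistic evidence comes from peroxide in HEK293T cells. Use the first two steps to establish what your endothelial cells do before titling the figure.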